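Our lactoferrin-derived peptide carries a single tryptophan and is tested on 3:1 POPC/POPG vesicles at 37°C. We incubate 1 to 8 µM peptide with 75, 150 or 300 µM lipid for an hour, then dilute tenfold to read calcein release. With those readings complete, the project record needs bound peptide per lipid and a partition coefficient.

1. Recreate the undiluted incubations without calcein. Binding needs its own measurement, since even good leakage fits may inflate the coefficient severalfold, though evidence is sparse.
2. Record emission with 280 nm excitation, subtracting vesicle blanks to remove background.
3. Fit two log-normal bands, locking one's position and width to a peptide-only reference to isolate free peptide, F.
4. Calculate F = reference concentration × sample free amplitude/reference amplitude. Bound peptide per lipid is x = (total peptide − F)/lipid, and K = x × 55.3 M/F.
5. Interpolate between conditions, because K can change non-monotonically with either concentration.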